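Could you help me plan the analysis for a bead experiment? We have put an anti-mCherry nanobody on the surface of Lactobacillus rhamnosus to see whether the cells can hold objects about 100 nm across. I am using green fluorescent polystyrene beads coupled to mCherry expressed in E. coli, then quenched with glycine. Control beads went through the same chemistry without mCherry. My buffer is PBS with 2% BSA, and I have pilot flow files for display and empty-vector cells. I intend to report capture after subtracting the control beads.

A bacterium registers as green in these files when it carries enough beads through the washes to cross your threshold. The beads may be held by the nanobody or by incidental sticking, and control beads estimate the second contribution provided that they stick in the same way.

That assumption can fail with enveloped particles shed by mammalian cells. Their target-free versions still bear cellular glycoproteins, which probably attach to lactobacillus lectins and inflate the blank. A competitor such as methyl-α-D-mannopyranoside is useful there. Your particles consist of polystyrene, glycine and bacterially expressed mCherry, none of which carries glycans. You therefore have no reason to add sugar, and your intended subtraction is sound. Here is how I would carry it out.

1. Dilute the two bead stocks to the same particle concentration, and check that neither has clumped.
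2. Wash both strains and dispense equal cell numbers in your current buffer. Pair each strain with each bead type, and keep a bead-free sample of each.
3. Use a short dilution series at constant volume to find a dose at which capture stands well clear of the controls.
4. Incubate and wash all tubes together, using spins that pellet bacteria while leaving free beads suspended.
5. Identify bacteria by scatter, and set the green threshold on the bead-free samples. Run beads alone to make sure that aggregates are not being counted as cells.
6. On the display strain, take the percent positive with mCherry beads and subtract the percent positive with control beads. This is your capture figure.
7. Confirm that the two bead types give similar, low readings on empty-vector cells, and present those values with the display-strain values.

Please also measure the displaying fraction in a separate aliquot, for which soluble mCherry will serve as a stain. It tells you roughly the highest specific capture percentage you could expect. Repeat the assay on independently grown cultures before quoting a final figure.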